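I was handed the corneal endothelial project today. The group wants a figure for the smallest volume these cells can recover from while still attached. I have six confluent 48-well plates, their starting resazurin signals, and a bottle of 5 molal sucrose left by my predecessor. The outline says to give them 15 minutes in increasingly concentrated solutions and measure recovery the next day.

The usual choice would be sucrose alone, to avoid ionic injury, but that assumes sugar does nothing except remove water. It can actually hurt attached endothelial cells more than NaCl of equal nominal osmolality, so I could mistake a solute effect for a volume limit.

I'll therefore put both solutes on every plate, paired from 500 to 4000 mOsm/kg in one base buffer. That stock needs care, since a litre contains only about half a kilogram of water. I'll calculate dilutions by water mass and check them on the osmometer, because sucrose is also nonideal.

My yield will be each well's 24-hour signal over its starting signal, relative to isotonic wells washed the same way. If the curves split, I'll remeasure the solutions and look for bare patches. The evidence is thin and differs between labs, so I need to see the ranking myself.

I'll choose an osmolality short of the earlier decline and report isotonic osmolality divided by it. That osmotically active volume fraction stays provisional until we try a complete cryoprotectant run.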